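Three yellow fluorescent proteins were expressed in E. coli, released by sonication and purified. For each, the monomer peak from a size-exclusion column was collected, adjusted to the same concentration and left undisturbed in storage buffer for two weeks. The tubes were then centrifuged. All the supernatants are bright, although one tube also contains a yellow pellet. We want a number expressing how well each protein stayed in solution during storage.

Begin with what each fraction contains. Let D be the fluorescence of dissolved protein and A that of aggregated protein, which can remain bright. Let f be the share of aggregate that escapes sedimentation. At equal volumes, the supernatant and pellet signals are

S = D + fA and P = (1 − f)A.

It follows that

S/(S + P) = D/(D + A) + fA/(D + A).

The first term is the soluble fraction we want, and the second is an overestimate. Sonicating a sample that contains aggregates can raise f, probably by fragmenting them. As f approaches one, every protein looks soluble. This is why fluorescent proteins in E. coli pellets are better compared by extraction in a mild detergent such as B-PER, without sonication. The size of that effect is unknown and labs' findings are mixed, so check it with split cultures when you compare lysates.

Here the sonication came before the monomer peak was collected. The column removed any dispersed aggregates, and nothing has broken up those that formed in storage. The sonicator therefore contributes nothing to f, and the usual spin assay applies.

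1. Use replicate tubes, spun identically at more than 20,000 × g for 10 minutes.
2. Remove each supernatant completely and note its volume.
3. Resuspend the pellet to that volume in storage buffer by pipetting.
4. Read both fractions, subtracting a buffer blank and diluting until the response is linear.
5. Compare S + P with the fluorescence before storage, if it was recorded. A shortfall may indicate bleaching, adsorption or dark protein, so compare the fractions by SDS-PAGE as well.
6. Calculate S/(S + P), and count differences smaller than replicate variation as ties.

The yellow pellet can be read at face value as protein that came out of solution. As in any spin assay, small oligomers remain in the supernatant, so repeat the size-exclusion run if you also need to know that the stored protein is still monomeric.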